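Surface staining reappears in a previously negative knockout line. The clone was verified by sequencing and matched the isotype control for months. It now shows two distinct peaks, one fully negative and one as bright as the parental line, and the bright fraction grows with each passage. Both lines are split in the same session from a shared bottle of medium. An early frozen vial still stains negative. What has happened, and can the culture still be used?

Your knockout has almost certainly been contaminated with parental cells, probably through the shared medium or a pipette during splitting. A separate peak at full parental brightness fits this well, and it will expand if the parental cells grow even slightly faster. Retire the culture and restart from the early vial.

The less likely explanations are outgrowth of a few unedited cells present since cloning or, rarely, a mutation restoring the reading frame. To distinguish them, sort the bright cells and sequence the target site. Wild-type sequence means parental or residual unedited cells, while an altered, in-frame allele suggests reversion. STR profiling won't help, because both lines share a background.

1. Discard the mixed culture and the shared medium, PBS and trypsin, saving cells first if you want to investigate.
2. Thaw the early vial into fresh reagents. Confirm the genotype, stain alongside parental cells, and test for mycoplasma. Collect around 100,000 live single cells so that a small bright population is visible.
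3. Freeze about ten vials within the first few passages, and treat later stocks as suspect until tested.
4. Give each line its own labelled bottles. Handle the knockout first, with only one line in the hood at a time.
5. Stain every few passages and before important experiments. If bright cells return despite separate handling, reclone from single cells and sequence again.

If the early stock fails to recover, you can rescue the current culture by sorting single negative cells and verifying the resulting clones. A bulk sort is less safe, since a few surviving parental cells could take over again.

Review any experiments done since the last clean stain and repeat those that matter, because the mixture could have masked a knockout phenotype.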